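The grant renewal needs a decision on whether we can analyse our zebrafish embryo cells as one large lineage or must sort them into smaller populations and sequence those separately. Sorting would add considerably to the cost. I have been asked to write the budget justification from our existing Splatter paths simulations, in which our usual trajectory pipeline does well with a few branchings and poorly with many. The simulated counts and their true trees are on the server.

The case for sorting rests on the pipeline failing because there are many branches, and I have not established that. Splatter never requires a new path to diverge from existing ones. Heavily branched simulations therefore tend to contain more near-collisions between unrelated segments, which some pipelines bridge much more readily than others. We could be budgeting to fix a property of the simulator.

I will start by viewing the cells coloured by true branch. To quantify collisions, I will find each cell's nearest neighbours and take the percentage of links running between branches that have no branchpoint in common. This is a plausible measure without formal validation, so it should agree with what I see. I need it for normalized expression and every embedding. If it is high throughout, the simulated data are at fault. If it is high in one embedding alone, that reduction is responsible. I will also test retaining more dimensions as branching increases.

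Two plots come next: collisions against number of branchings, and accuracy against collisions within each number. I will base the decision on levels where collisions are uncommon and present the remainder separately.

That may leave only small trees, so I need another simulator, such as PROSSTT, to reach embryo-scale complexity. I will keep cells per branch equal across levels, apply the same checks, and run an alternative pipeline on both series.

I will assess branch recovery by normalized mutual information. Along the longest true trajectory, I will count correctly ordered pairs, C, and reversed pairs, D, to obtain gamma = (C − D)/(C + D).

If accuracy still collapses on well-separated trees, the limitation is real and supports sorting or changing pipelines. If it collapses only where segments collide, branch number does not justify the expense, although any converging cell states in our embryos would still make those cases relevant.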